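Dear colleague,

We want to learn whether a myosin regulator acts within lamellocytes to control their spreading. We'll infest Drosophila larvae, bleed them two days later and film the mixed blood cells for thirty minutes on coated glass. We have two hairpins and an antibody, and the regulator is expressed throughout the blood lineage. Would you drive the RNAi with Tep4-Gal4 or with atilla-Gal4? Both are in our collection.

Dear colleague,

Your cells will have existed for only a short while when you film them, and their precursors already make the target. In those circumstances, a tool that marks the finished cell nicely may be poor at emptying it of a protein, since whatever was made before the tool came on must first wear out.

With atilla-Gal4, silencing waits for differentiation. Some regulator would probably survive into your movies, and normal spreading could lead you to dismiss it wrongly.

Take Tep4-Gal4. Its usual description as a progenitor driver hides the fact that it is also on in lamellocytes, where it is stronger than atilla-Gal4. We know less about how much the early start contributes. It can also deplete lamellocytes while leaving plasmatocytes their protein, which suits your question about where the regulator acts.

Fix a sample from each cross and stain it. You should see faint lamellocytes among bright plasmatocytes, with Atilla staining unchanged. Film luciferase RNAi as your baseline. For a visible check on the system, let frl, Rac2 or Cdc42 knockdown cells spread for an hour on 0.5 mg/ml concanavalin A and look for star shapes. Don't substitute WAVE or Arp2/3, as those lamellocytes keep their ordinary appearance.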